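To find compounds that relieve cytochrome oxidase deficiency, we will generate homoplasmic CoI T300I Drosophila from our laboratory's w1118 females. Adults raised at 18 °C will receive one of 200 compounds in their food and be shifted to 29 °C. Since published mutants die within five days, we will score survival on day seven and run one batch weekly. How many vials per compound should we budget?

Any replicate calculation here borrows its baseline from animals with a different ancestry. A mutation's published severity can rest partly on a silent partner elsewhere in the same genome, and a fresh copy made without that partner need not cause illness at all.

For T300I the partner is known to be leucine 109 of another mitochondrial subunit, CoIII. Most surveyed lines, including the w1118 tested, encode proline instead, which leaves the mutant with essentially normal lifespan. Your untreated flies will probably be alive on day seven. The screen would then have nothing to rescue, however many vials it used, and against the published baseline every tolerated compound would look like a hit.

Please postpone the budget until the donor is settled. Compare your cultures' mtDNA coding regions with the original mutant's, and select a close match homoplasmic for leucine 109. Include your germline drivers, since the original donor was one. Carry that mtDNA through females, bring in transgenes through males, and confirm both sites and homoplasmy afterwards. Then pilot untreated mutants beside donor controls at 29 °C, on one nuclear background. Once the mutants die within five days, use their vial-to-vial variation to set replication.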